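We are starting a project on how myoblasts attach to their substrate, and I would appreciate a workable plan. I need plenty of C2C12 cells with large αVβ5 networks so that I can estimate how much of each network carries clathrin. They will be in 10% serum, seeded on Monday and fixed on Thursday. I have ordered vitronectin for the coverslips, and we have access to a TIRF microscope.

Monday to Thursday gives you only three days, and large networks take about ten on vitronectin. Fibrillar collagen I should produce them within your window.

1. On ice, combine eight volumes of rat-tail collagen I (3–4 mg/mL), one of 10× DMEM and one of 10× reconstitution buffer. Aim for 26 mM sodium bicarbonate, 20 mM HEPES and pH 7.4.
2. Spin at 9,000 g for 3 minutes at 4 °C.
3. Spread very thinly on chilled coverslips, since TIRF reaches only 100–200 nm.
4. After 5 minutes on ice, polymerize for 30 minutes at 37 °C in 5% CO₂. Keep the layer wet and seed.
5. Fix at 48–72 hours and stain for αV, stonin1 and clathrin.

Define networks by αV and stonin1 first, because clathrin would miss most of their area. Then divide the clathrin-positive area inside them by their total area.

Collagen's lead has not been rigorously measured, so compare it with your vitronectin daily for three days. Do not assume that a dilute acidic collagen coating will substitute.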